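Today's problem is that cleaning up a sample can take more from one group than from another. Imagine ranking bacteria by how well they colonize roots. You rinse each root and count what remains. But clumping strains lose great sheets of growth in the rinse, so they are marked down every time you repeat the experiment.

Or imagine counting nerve cells in flattened retinas. Dissection takes away some of the thinly populated edge, which raises the average density. Diseased retinas possibly lose more edge, and that could conceal cell death. In either experiment, extra samples just make a biased answer more precise. Keep that in mind for this design.

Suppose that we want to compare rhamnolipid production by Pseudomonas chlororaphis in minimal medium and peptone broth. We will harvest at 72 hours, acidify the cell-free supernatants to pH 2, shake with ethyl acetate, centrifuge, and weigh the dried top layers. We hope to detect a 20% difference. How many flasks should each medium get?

Notice that we keep only part of each sample, and when the rejected share differs between groups, that difference enters the result. Our equivalent of the lost rim is the interphase, a band between water and solvent that probably traps product in proteins and peptides. Peptone encourages it, so I suspect that the broth would look worse than it is, with any number of flasks.

So settle recovery first. With Pseudomonas putida in minimal medium, the band is smallest near pH 3, and going either way can cost product. Our organism needs its own test. Extract triplicate aliquots from each medium at pH 2, 3, 4 and 5. Measure starting and organic amounts by HPLC, since over 98% can leave the water without all reaching the solvent. Choose the highest organic recovery and cleanest boundary. If no pH rescues the broth, compare supernatants directly by HPLC. Then set your flask number from the scatter among pilot cultures measured that way.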